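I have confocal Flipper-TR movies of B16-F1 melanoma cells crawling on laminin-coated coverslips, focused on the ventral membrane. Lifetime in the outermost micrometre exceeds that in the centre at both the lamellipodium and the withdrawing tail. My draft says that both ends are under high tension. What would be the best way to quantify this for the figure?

Hold off on the claim about the tail. Membrane stuck to glass reads roughly 0.25 ns below unattached membrane, which enters your slice at the outline. That gives even withdrawing edges an actin-independent rim 1–2 µm wide.

Profile front and tail separately, going at least 10 µm inward. Subtract the profile of similarly shaped cells whose actin is arrested with jasplakinolide, latrunculin B and Y-27632. Until you have those, fit slopes without the outer 2 µm. Protrusive tension gives a long, nearly linear fall, whereas your tail will probably show a low plateau.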